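A rapid test strip detects a target by sandwiching it between a gold-labelled antibody and a fixed one. When both recognise the same site, extra labelled antibody can fade the line, probably by leaving nowhere for capture. In general, one binder can use up a surface that another needs.

Exercise.

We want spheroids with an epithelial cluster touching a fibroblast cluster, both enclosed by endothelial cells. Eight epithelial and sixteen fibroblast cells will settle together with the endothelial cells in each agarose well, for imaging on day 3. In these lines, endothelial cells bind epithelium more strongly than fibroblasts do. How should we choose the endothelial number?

Solution. The epithelium is the target, endothelium the labelled antibody, and fibroblasts the capture antibody. Seeding enough for an immediate coat could therefore prevent the inner contact. The strip's binders meet their target in turn, whereas these arrive together, so the concern is coverage during sorting.

Mouse embryo models give grounds for suspicion, although results there vary among labs. Extraembryonic endoderm outbinds trophoblast for the embryonic stem cell cluster, and about ten endoderm cells can shut trophoblast out where five do not, without adhesion changing. Those numbers may not transfer. Try three, six, twelve and twenty-four endothelial cells with the others fixed. Label all three types, inspect on days 1 and 3, and select a dose that retains the inner contact and finally encloses both clusters.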